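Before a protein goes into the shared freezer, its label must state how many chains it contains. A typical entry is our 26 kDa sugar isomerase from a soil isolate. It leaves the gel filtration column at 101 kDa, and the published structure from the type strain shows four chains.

1. Measure mass independently of shape, using native mass spectrometry or multi-angle light scattering, at several concentrations. Columns dilute samples and sort by size, so six chains can elute like four despite matching the crystal. Light scattering averages unresolved species.
2. Compare the isolate's exact sequence with the published one, because a single strain-specific cysteine can alter assembly.
3. Run reducing and non-reducing SDS-PAGE to reveal disulfide-linked chains. If present, remeasure native mass with and without DTT.
4. Label the tube with species, concentration, buffer, redox state and variant. Until then, write "provisional".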